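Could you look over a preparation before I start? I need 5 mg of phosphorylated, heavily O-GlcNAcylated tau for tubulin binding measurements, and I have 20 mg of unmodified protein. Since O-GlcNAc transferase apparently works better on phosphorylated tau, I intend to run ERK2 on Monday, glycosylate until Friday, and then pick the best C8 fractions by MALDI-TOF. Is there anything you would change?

Move ERK2 to the very end. The boost you mention is only around one and a half times, and it costs you Friday's selection, because phosphorylated tau shows essentially the same sugar content across the C8 peak.

Glycosylate first and fractionate finely. Save the tubes with the largest mass increase, counting 203 Da per GlcNAc. Lyophilize and desalt the remainder, repeat the transferase reaction and separation, and merge the good fractions. Now phosphorylate, and keep everything. ERK2 loads glycosylated tau almost as fully as plain tau, so waiting sacrifices little.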